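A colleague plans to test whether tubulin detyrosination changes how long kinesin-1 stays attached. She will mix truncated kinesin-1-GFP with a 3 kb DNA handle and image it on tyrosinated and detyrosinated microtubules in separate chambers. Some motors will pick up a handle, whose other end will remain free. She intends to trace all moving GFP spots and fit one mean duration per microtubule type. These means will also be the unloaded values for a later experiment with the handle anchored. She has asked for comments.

The main change I recommend is to separate motors that carry DNA from those that do not. They cannot be assumed to form one unloaded population. In one truncated kinesin-1 construct, at any rate, free DNA of this length makes runs last approximately 1.5 times as long, with some of that gap possibly due to sampling or scoring. Her pooled mean could therefore depend on the fraction of motors with a handle. A difference in that fraction between chambers could pass for an effect of detyrosination.

I would revise the procedure as follows.

1. Label the handle with Cy5, and keep both bare and coupled motors in the mixture.
2. Provisionally expect coupled runs to last 1.5 times as long as bare ones. Use microtubules, illumination and recording times that would accommodate a twofold increase.
3. Acquire both channels in about three independent chambers for each microtubule type. Trace runs in GFP, then assign them by their Cy5 signal.
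4. Fit the four groups with one shared minimum duration. If durations are exponential and rarely cut short, subtract that minimum from the average of the retained runs.
5. For each microtubule type, bootstrap the coupled-to-bare ratio by drawing runs with replacement and refitting. Record more if the interval is too broad to interpret. One reference suffices where it is tight around 1. Where it lies clearly above 1, retain both and let that ratio guide further imaging.
6. Assess detyrosination separately for bare motors and for coupled motors.

The anchored experiment needs its own measured durations, with no factor of 1.5 applied to them. Its apparent force effect could change with the reference chosen. I would approve the plan once the Cy5 channel is added and she agrees to compare stalls with both unloaded values wherever a match has not been demonstrated.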